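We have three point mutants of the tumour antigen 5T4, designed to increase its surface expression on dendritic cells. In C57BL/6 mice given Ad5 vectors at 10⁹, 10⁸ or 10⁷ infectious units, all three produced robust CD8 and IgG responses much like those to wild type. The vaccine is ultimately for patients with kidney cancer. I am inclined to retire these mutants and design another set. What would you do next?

I would give them two more sensitive tests first. Lowering an Ad5 dose transduces fewer cells but may leave each with enough antigen to disguise a weaker design. This mechanism remains tentative, and the size of any hidden gain is unknown.

First, move the comparison into mRNA lipid nanoparticles. Pilot an intramuscular prime and boost at 1.5 µg, aiming for wild-type responses that are measurable but distinctly lower than with Ad5. Then immunise roughly ten mice per construct, allowing extra for three comparisons. Read responses against wild-type 5T4 and estimate fold changes with confidence intervals separately from the Ad5 data.

Second, transduce monocyte-derived dendritic cells from about six human donors, testing every vector in each donor. Measure surface 5T4 and viability at 48 hours, plus autologous T cell expansion if possible. Mouse cells can miss an effect that human cells show.

Advance a reproducible winner that folds properly and is no worse in Ad5, then test tumour protection directly. Retire a mutant when both tests rule out a worthwhile improvement.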